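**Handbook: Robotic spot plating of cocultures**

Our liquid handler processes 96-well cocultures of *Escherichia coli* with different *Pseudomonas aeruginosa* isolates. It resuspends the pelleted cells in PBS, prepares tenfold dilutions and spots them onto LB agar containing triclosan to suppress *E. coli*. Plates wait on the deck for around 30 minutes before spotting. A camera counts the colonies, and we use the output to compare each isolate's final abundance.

1. Replace PBS with LB broth in every reservoir. After waiting in PBS, viable *P. aeruginosa* can fail to grow on LB-triclosan despite its usual resistance.
2. Chill the deck and spot promptly, because cells multiply in broth.
3. If PBS must stay, spot onto triclosan-free Vogel–Bonner minimal agar, which preserves recovery. Confirm that it suppresses your *E. coli*.
4. Run each isolate alone through the full program, because evidence is limited. Selective and plain LB counts should agree.
5. Apply no blanket correction, since losses depend on strain and apparently on spot density.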